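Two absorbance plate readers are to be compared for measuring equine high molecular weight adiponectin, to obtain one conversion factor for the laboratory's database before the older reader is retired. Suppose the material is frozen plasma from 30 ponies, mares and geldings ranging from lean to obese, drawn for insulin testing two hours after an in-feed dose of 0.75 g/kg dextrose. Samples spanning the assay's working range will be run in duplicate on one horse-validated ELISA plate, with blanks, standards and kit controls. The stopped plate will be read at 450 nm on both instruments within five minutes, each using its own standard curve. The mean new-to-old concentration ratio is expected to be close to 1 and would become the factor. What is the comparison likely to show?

If your readers are interchangeable, the same wells should give nearly the same concentrations on both. What matters is whether a ratio near 1 could also conceal a real difference.

The dextrose dose, sex, body condition and frozen storage might affect how much adiponectin is measured, but both instruments see the same wells, so those effects are shared. The same holds for pipetting error and antibody specificity. Plasma is washed away before color develops, so its glucose or lipid has no direct route to affecting one reader's optics.

Color can drift after stopping, but little change is expected within five minutes, and proportional fading would affect standards and samples alike. Similarly, if one reader gives proportionally higher absorbances, its own standard curve will cancel the difference. That does hide a difference in raw signal, but your factor applies to concentrations, so the cancellation is appropriate and will also occur in routine use.

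A mean near 1 could conceal disagreement at the extremes, for example if the older reader compresses high absorbances. However, its standards undergo the same compression, and your samples span the working range, so any remaining trend would be visible in the paired results you are already collecting. Using one plate is also reasonable, because variation between plates comes mainly from the assay chemistry, which changing readers leaves alone.

The comparison is therefore likely to show close agreement, with a mean ratio near 1 and somewhat more scatter at the lowest concentrations. Thirty paired samples in duplicate should estimate it well. Go ahead as planned and use the measured ratio as your conversion factor.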